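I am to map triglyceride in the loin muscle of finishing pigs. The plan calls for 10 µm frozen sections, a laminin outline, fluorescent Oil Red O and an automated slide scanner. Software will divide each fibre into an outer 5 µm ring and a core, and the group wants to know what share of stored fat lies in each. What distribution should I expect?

A share is only meaningful if I detect material equally well in the places being compared. Any unwanted signal confined to one place raises its share, and anything overlooked elsewhere raises it again. Automation would simply repeat both errors in every image.

My ring runs alongside the cell membrane, whose lipids Oil Red O may stain. The dye's background may also bury real droplets in the core. So I suspect I will see a prominent rim, with more of the total assigned to it than belongs there. We could end up describing pig muscle as storing fat at its surface on the strength of a staining property.

I know that in human fibres Oil Red O places substantially more of the lipid near the edge than BODIPY 493/503 does. I don't know the size of any such shift in pigs, so I can't borrow a correction factor. Before the full run, I'll cut serial sections from a few animals and stain alternate ones with BODIPY, for 20 minutes in darkness after fixation. I'll image within a day and compare the ring's share in the same fibres, at both 2 and 5 µm widths. If Oil Red O gives the larger share, I'll map with BODIPY and seek electron microscopy for any strong claim about location.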